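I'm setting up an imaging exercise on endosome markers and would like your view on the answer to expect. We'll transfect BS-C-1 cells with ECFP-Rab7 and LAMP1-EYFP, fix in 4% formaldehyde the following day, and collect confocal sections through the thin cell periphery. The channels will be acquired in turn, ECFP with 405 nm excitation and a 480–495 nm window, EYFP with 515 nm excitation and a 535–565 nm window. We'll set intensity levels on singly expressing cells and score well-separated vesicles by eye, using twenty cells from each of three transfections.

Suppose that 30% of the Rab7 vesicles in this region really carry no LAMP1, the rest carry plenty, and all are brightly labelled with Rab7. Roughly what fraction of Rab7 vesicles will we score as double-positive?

The first thing I'd ask is whether a vesicle carrying only Rab7 could show up in the LAMP1 channel. ECFP has a long emission tail that reaches into 535–565 nm, so simultaneous acquisition could make bright Rab7 vesicles look double-positive. But you collect that window with only the 515 nm line on, and ECFP absorbs essentially nothing there, so those vesicles should stay dark. In the other direction, EYFP is poorly excited at 405 nm and emits almost nothing at 480–495 nm. Your singly expressing cells will let you set levels with both backgrounds in view.

Could we miss real double-positives? They carry plenty of LAMP1, so they should be easy to see. EYFP is dimmed by acid, but in the usual LAMP1-EYFP fusion it sits on the cytosolic tail, and the cells are fixed anyway. Fixation also stops vesicles moving between the two scans.

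That leaves chance overlap of separate vesicles. It would matter in the crowded region around the nucleus, but the BS-C-1 periphery is very flat and you're scoring only well-separated objects, so it should add little. Sixty cells across three transfections should give plenty of vesicles, with some scatter between cells and scorers.

So the scoring should track the real proportions, and I'd expect about 70% of the Rab7 vesicles to be scored as double-positive.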